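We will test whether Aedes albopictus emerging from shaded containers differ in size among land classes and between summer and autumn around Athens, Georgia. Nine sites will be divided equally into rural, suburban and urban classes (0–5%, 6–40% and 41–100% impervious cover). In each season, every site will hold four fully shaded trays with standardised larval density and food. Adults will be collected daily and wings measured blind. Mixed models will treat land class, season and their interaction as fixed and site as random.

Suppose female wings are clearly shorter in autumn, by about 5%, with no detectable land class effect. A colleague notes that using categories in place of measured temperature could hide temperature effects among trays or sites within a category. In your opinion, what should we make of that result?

I first ask what the categories could conceal. Trays and sites within a class will differ somewhat in temperature, and any resulting size differences go into the site and residual variance. That reduces precision, but the class and season means remain the quantities the study set out to compare. Under full shade, I would roughly expect sites to differ by a degree or two, against several degrees between seasons. The same sites also appear in both seasons, so a persistently warm site largely cancels out of that comparison. Unmodelled local variation could blur a small land class effect, but it would hardly manufacture a consistent 5% seasonal shift.

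Next I ask what else differs between the cohorts. Cooler rearing usually produces larger mosquitoes, so shorter autumn wings run against the simplest temperature expectation. Equal food added need not mean equal nutrition, because microbial growth changes with season and slower larvae must maintain themselves for longer. Day length and daily temperature swings differ too. A 5% shorter wing implies roughly 15% less mass, which such influences could plausibly produce. They limit what I can say about the cause, but they are part of developing in autumn and do not invalidate the comparison. Substituting measured temperature would not separate them either, since they change along with it.

I would accept the result as it stands: in shaded containers with standardised food and density, autumn females had wings about 5% shorter in the year studied, and no land class difference was detected. With three sites per class, I would report the confidence interval to show how large a class effect remains possible. The colleague's point concerns a further question about mechanism, which tray temperatures could help explore. It does not undermine the seasonal finding, provided that is not presented as showing that cooling itself shrinks mosquitoes.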